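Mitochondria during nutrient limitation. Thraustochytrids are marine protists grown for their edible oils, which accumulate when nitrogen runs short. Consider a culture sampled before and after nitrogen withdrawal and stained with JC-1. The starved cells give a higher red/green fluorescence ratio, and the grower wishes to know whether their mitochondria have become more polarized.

A higher ratio cannot answer this until the dye's response is validated. In the alga Prototheca wickerhamii, sparse evidence shows that even the depolarizer CCCP can raise it. Other organisms need not share that behavior, so test directly.

Stain fed and starved cells together, each with vehicle or graded CCCP doses. Subtract background and divide each CCCP ratio by its matching vehicle ratio. Quotients clearly below 1 provisionally support the usual reading, which a second, uncoupler-validated probe should confirm. With quotients near or above 1, report the fluorescence change and assign no direction to potential.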